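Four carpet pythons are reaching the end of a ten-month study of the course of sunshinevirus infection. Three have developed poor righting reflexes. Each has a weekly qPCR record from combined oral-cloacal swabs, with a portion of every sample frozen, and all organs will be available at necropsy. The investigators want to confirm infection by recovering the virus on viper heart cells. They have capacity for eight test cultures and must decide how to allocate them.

A culture succeeds only if its specimen contains infectious virus. Lesions record injury, which can outlast that virus, so a damaged brain can be, and often is, culture-negative. Shedding persists but fluctuates. A terminal sample therefore catches an arbitrary level, whereas a weekly series lets you pick a peak. It follows that each python's first culture should receive its highest-load swab by qPCR, clarified and filtered at 0.45 µm. The second receives pooled liver and kidney, a choice based on limited experience. Because RNA does not guarantee infectivity, reserve the runner-up swab.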